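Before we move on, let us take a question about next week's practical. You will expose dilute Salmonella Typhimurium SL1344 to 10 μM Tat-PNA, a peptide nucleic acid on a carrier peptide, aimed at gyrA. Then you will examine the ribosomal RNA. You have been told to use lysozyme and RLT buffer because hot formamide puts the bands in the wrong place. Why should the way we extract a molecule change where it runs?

The effect is clear, but its cause is unsettled. Extract these cells with hot formamide and the 23S and 16S bands shift markedly, even after a column. Extract them with lysozyme and RLT and the bands run normally. Scrambled conjugate produces the shift too, so it does not require silencing gyrA. Water and free Tat do not, which is why those controls would falsely reassure you.

Now, an RNA with something bound to it can migrate differently at the same length. One possibility, then, is that conjugate stays on the rRNA. The guanidinium in RLT may be what prevents the shift, rather than the gentle lysis. We keep both steps because the complete procedure works either way.

So next week, stabilize your cells with RNAprotect and pellet them. Give them 5 minutes at room temperature with 0.5 mg/ml lysozyme in TE, pH 8.0. Add 3.5 volumes of RLT, bring the ethanol to 60%, and purify on miRNeasy columns. Then assess your extraction by running the gyrA and scrambled samples beside the water and free Tat controls.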